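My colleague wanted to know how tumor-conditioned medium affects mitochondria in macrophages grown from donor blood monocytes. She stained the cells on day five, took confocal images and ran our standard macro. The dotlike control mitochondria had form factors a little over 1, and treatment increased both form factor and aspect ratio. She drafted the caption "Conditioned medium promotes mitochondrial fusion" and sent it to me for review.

The caption goes beyond the data, because nothing yet shows that the mitochondria became larger. Form factor, calculated as perimeter²/(4π × area), measures departure from a circle. Her controls are almost circular, so even a mitochondrion pinching in two will score higher. Two equal daughters still in contact score 2, and their combined outline also has a greater aspect ratio.

I would first verify the dotlike baseline for each donor, then examine the raw images behind the top scores for tubules, budding bodies, dumbbells and aggregates. Some will remain ambiguous, since confocal optics blur details below about 200–250 nm.

The essential addition is transmission electron microscopy of cells fixed on day five. Another day would confound the comparison with culture age. She should trace roughly 100–150 mitochondria per condition, spread over several donors, and take each maximum Feret diameter, the distance between the two farthest points on the outline. Sectioning angles vary, so she needs complete distributions as well as donor averages. If treated profiles are longer and continuous tubules are visible, elongation is supported. If they are smaller, the result is "consistent with fragmentation," and her draft points the wrong way.

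She can then ask whether mitophagy accompanies the change. Depolarization, mitochondria enclosed in autophagic vacuoles, greater autophagic flux and a fall in mitochondrial DNA copy number would all favor that explanation.

I would not simply swap "fusion" for "fission." The evidence that budding explains such increases in macrophages is slight and indirect. She would need time-lapse imaging to see it happen or to claim that either process had changed speed.

For now, I suggest this caption: "Mitochondria became less circular in conditioned medium, which may reflect elongation or budding during fission."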